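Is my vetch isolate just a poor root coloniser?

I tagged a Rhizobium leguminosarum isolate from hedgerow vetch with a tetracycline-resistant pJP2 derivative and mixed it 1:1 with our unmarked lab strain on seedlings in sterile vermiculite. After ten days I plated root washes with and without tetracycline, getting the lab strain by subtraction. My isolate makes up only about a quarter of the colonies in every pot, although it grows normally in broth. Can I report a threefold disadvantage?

Best answer: A tetracycline plate counts only the cells that still carry the plasmid. Some wild rhizobia readily shed pJP2 despite its RK2 par genes, and your subtraction hands those cells to the lab strain. With a retained fraction r, equal competitors give an apparent index of r/(2−r), so half retention could produce your entire result. Normal growth does not exclude this.

Grow the tagged isolate alone for about 20 generations without antibiotic, plate nonselectively, and patch at least 100 colonies onto tetracycline. Most importantly, do the same patching from plants inoculated with it alone and harvested on day ten, since roots may differ from broth.

If nearly all the root colonies are resistant, your result stands. Otherwise, identify sensitive colonies from the mixture by strain-specific PCR or genomic fingerprinting. Failing that, divide the resistant count by the plant value of r before subtracting, which gives an approximate correction. Then calculate [p/(1−p)]/[p₀/(1−p₀)] from the isolate's corrected final and initial shares, p and p₀. If loss is severe, repeat with a chromosomal marker validated against the parent.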